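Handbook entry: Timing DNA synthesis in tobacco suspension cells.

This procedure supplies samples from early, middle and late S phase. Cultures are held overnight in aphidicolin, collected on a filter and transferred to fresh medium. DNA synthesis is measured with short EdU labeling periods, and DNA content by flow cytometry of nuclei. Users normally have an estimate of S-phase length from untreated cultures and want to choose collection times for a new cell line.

Establish when synthesis resumes before assigning collection times. Even a reversible inhibitor can leave cells suppressed after transfer. This caution comes from limited evidence with nevirapine and vector cDNA, and your plant cells may recover quickly.

1. Prepare untreated, released and continuously blocked flasks, filtering all alike. The blocked flask reveals synthesis that leaks through the drug.
2. Sample at transfer, at least hourly afterward, and the next day. Late samples help distinguish delayed cells from those that never resume.
3. Express EdU intensity against one reference, untreated S-phase nuclei, and record the labeled fraction. Scaling each flask to its own peak makes weak recovery look complete.
4. If recovery is slow, vary washing, dose and exposure time. A benefit from extra washes suggests retained drug, while a deficit that grows with exposure suggests lost capacity to restart.
5. Count from transfer only if synthesis returns promptly. Otherwise, adjust the treatment or choose samples by measured DNA content, because a tube labeled middle S phase by the clock could hold cells that have hardly begun.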